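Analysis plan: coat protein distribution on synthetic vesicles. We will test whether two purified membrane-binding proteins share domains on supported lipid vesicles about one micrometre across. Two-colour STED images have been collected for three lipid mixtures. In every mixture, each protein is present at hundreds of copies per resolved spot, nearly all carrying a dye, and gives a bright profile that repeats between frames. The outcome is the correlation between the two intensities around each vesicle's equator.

Both STED channels will be analysed as acquired. We considered whether either should be replaced. That becomes necessary when a scarce, partly labelled protein appears as isolated dots, so that chance detection dominates its profile and drags correlation towards zero. In cells, the remedy is to reserve Halo and STED for the membrane marker and measure the scarce partner by confocal GFP. Our vesicles carry hundreds of labelled copies per spot in every mixture, with repeatable profiles, so this source of error is negligible and we can keep the finer resolution.

After checking registration, we will trace each equator and sample both channels at identical positions. We will calculate one Pearson's r per vesicle and obtain a chance reference by circularly shifting one profile against the other. Vesicles will be matched for diameter across mixtures. Stretches touching another vesicle will be summarised separately, because overlapping membranes raise both signals together.

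We will report the distribution of r and the mean intensities for each mixture. Correlations above the shifted reference will be read as co-distribution at STED resolution.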